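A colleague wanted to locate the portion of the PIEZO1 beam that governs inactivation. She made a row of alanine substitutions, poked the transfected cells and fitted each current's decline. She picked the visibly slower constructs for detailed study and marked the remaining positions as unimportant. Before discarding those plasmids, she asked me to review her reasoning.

Screening by poking and pursuing only hits is customary, but it can discard strongly impaired mutants. Indented cells relax, so deactivation probably supplies a normal-looking decline.

She should keep those plasmids and examine every one by cell-attached pressure clamp. That means comparing peak-to-remaining current after 500 ms of near-saturating suction, then measuring how much a −20 mmHg prepulse reduces a −60 mmHg response. A position counts as unimportant only when both match wild type. Since other groups' results conflict, she should also try a proven inactivation mutant in each assay.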